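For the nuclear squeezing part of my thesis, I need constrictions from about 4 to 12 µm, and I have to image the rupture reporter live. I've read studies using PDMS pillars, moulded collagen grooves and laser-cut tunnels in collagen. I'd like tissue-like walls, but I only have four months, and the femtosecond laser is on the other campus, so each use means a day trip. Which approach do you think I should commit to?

Commit to PDMS pillars. They give reproducible gaps, keep nuclei in one focal plane and are well established for live rupture imaging. Collagen grooves deform and let cells escape, while laser troubleshooting by day trip could swallow your four months.

- Borrow a master or order one this week, as that is usually the slowest step.
- Use constrictions about 5 µm high, adding 2 and 3 µm gaps, where rupture is much commoner, and 15 µm controls.
- Bond to #1.5 glass, coat with 50 µg/ml collagen I, and image every 2 to 5 minutes.

The compromise is stiff walls that cells cannot remodel. If your main data are in by month three, use one or two laser trips to check the key result in collagen.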